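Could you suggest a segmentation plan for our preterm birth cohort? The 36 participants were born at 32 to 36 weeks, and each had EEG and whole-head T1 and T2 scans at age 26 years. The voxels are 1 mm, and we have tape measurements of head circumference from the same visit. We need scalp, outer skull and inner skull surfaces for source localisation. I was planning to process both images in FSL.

Give Betsurf both the T1 and the T2, as you intended. The time to hold back T2 is when extracting the outer scalp of newborns, at roughly 32 to 44 weeks postmenstrual age. There it can make the fit substantially worse, possibly because their scalp shows poorly on T2, and thresholding the T1 is the better start. Your participants were born early but scanned at 26 years. They have the adult heads for which Betsurf was designed, and you need skull boundaries, for which the second contrast is useful.

1. Inspect both images for cropping, motion and distortion of the head outline. Set aside unusable scans, since no fit can recover anatomy that was never imaged.
2. Run `bet T1 output -A2 T2`, substituting your file names. This extracts the brain, registers T2 to T1 and runs Betsurf.
3. Check the brain extraction and the alignment. The surface search starts from the brain mesh and samples both images, so an error in either carries forward.
4. Overlay the three surfaces on the scans in all three planes. Look closely at the inner skull. Bone and cerebrospinal fluid are both dark on T1, whereas the fluid is bright on T2, which helps to place that boundary. Also examine the sinuses and skull base.
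5. Confirm that the meshes are closed and nested without intersections. Correct any failures, then reduce the meshes to the density your source modelling software needs.
6. Measure each model's circumference at the level used for the tape. Look for outliers and for a consistent offset across the cohort.
7. Align the electrodes with the scalp, assign tissue conductivities and compute the forward model.

Take a few participants through the whole process first. If their overlays look right, run the rest with the same settings.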